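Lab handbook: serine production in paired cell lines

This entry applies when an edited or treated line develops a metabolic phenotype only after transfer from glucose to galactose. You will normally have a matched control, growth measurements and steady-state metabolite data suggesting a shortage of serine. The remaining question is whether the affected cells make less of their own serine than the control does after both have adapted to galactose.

Our procedure is a short [U-¹³C₆]glucose pulse on top of the galactose medium. Feeding labeled glutamine seems more natural, but it leaves 3-phosphoglycerate (3-PG) faintly labeled even after days, and galactose is slow to enter glycolysis.

1. Allow about 72 hours in ordinary galactose medium, seeding slow growers more densely. The defect must be in place beforehand, and cell numbers should be comparable at extraction.
2. Determine the smallest glucose dose that labels 3-PG well. Anything more perturbs metabolism needlessly.
3. Add the tracer from a concentrated stock, with no rinse or medium exchange. This preserves the environment in which the phenotype arose.
4. Stop at least three wells per line at 10 minutes and a separate set at 30. Timing matters most, because minutes of glucose can label the precursor evenly across lines without clearing the block, whereas long exposure might erase it.
5. Use ion chromatography–MS for 3-PG and phosphoserine and HILIC–MS for serine. These separations suit phosphorylated metabolites and amino acids, respectively.
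6. Remove the natural isotope contribution, then divide M+3 by the total of M+0 to M+3. Glucose-derived molecules carry three labeled carbons.
7. Verify that 3-PG is amply and comparably labeled. Only then does weaker labeling of both products place the block beyond 3-PG. For unequal precursor labeling, product fraction divided by 3-PG fraction gives an approximate correction.
8. Prefer the first time point when phosphoserine saturates, since a plateau hides differences. Prefer the second when medium serine swamps the label.
9. Extract unpulsed cultures too. Excess 3-PG alongside depleted products argues that the defect preceded the tracer.

Report the outcome as relative routing of supplied glucose into serine. It cannot establish absolute flux on galactose or where serine carbon usually comes from. A quickly reversible defect could escape detection. Experience with the method is limited, so treat step 9 as essential.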